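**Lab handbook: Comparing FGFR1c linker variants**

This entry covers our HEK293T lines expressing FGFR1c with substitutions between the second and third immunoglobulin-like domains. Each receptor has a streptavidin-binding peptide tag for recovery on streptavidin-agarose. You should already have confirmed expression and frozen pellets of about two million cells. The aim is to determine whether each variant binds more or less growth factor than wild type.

1. **Choose FGF2.** FGF1, although less basic, can bind the resin strongly and mask differences between variants.
2. Lyse in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and spin to remove debris.
3. Bind to equilibrated resin for one hour at 4°C. Rinse with lysis buffer, then PBS, to clear unbound proteins.
4. **Prepare an equal volume of empty resin** to measure background. Incubate every tube with 5 µg FGF2 for one hour at 4°C.
5. Remove loose ligand using lysis buffer containing 0.3% Nonidet P-40, then PBS.
6. Elute in Laemmli buffer and blot FGF2 and FGFR1, since receptor recovery varies.
7. Confirm that empty resin retains far less than wild type. These conditions rest on limited evidence, so adjust resin volume and wash number as needed.
8. Report (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1.
9. Retest apparent ties with less ligand, because saturation hides affinity differences.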